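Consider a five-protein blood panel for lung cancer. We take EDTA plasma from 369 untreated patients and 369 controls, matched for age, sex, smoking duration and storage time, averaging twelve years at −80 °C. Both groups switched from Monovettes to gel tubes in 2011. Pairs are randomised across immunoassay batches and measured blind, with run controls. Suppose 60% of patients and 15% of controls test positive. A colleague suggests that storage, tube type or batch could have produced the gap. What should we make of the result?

We should take the gap as a real difference between the plasma of patients and controls. The panel detects about 60% of these cancers at 85% specificity, with roughly 221 patients and 55 controls testing positive. The difference of 45 percentage points has an approximate 95% confidence interval of 39 to 51 points, far beyond chance.

Could storage, tubes or batches account for it? Each can shift a protein measurement, but to create this gap it would have to act very differently on the two groups. Some proteins may deteriorate over twelve years at −80 °C, yet we matched on storage time, so patients and controls have had the same opportunity for loss. The tube change applied to both groups in the same year, and samples matched for storage time will almost always fall on the same side of that change. Randomising pairs across batches spreads any assay drift over both groups, while the run controls track that drift and blinding prevents selective handling.

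What remains is shared measurement noise, which would tend to blur the distinction between groups. It could not plausibly make patients test positive four times as often as their matched controls. We can therefore tell our colleague that the design has dealt with all three explanations, and report that the panel distinguishes untreated lung cancer patients from controls of similar age, sex and smoking duration in this population.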